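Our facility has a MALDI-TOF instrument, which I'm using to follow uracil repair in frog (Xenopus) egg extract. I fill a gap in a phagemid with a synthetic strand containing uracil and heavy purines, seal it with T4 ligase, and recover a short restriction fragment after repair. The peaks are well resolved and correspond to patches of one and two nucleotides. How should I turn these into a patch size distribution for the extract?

A patch distribution depends on the DNA presented to the enzymes, including its starting topology. T4 ligase gave you relaxed circles, on which egg extract rarely replaces more than two nucleotides. Supercoil them and longer patches can account for around two in three repairs. No spectrometer can detect products that never formed, so normalizing your present peaks would describe only the relaxed substrate.

Begin by digesting unsealed molecules with exonuclease and dividing what remains between two tubes. Add gyrase and ATP to one, and leave the enzyme out of the other. After about three hours at 37°C, phenol-extract and precipitate them. Look for a mobility shift on agarose without intercalator, staining afterward, because running in ethidium obscures the difference.

Incubate both forms with the same extract, initially at about 150 nM DNA and 1.5 µg/µl protein. Avoid incising the lesion beforehand, which promotes single-nucleotide repair. Sample over an hour or so to establish that repair has finished, then repeat with a different amount of extract.

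Cut out and desalt the fragment. For singly charged negative ions, the mass is m/z + 1.008. Changing U to T adds 14 Da, and every fully ¹³C/¹⁵N-labeled purine replaced removes about 15 Da. Express each product's height as a fraction of all repair product heights, and list the fully unlabeled species as "at least" that length.

Extend the comparison to several downstream sequences, since GC-poor ones can give long patches even when relaxed. Also build a version labeled 5′ of the uracil. Upstream loss is usual in this extract, so many apparent single-nucleotide events are really longer.

Give the topology, sequence and extract concentration with each result. The supercoiling effect has not been widely tested, and it may work through protein assembly before incision, though that is unproven. Your two tubes will show how much it matters in your hands.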